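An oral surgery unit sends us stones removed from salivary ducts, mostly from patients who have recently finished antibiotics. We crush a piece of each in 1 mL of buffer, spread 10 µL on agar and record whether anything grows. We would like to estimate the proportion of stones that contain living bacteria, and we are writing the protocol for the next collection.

Start from what produces a colony. Suppose a fragment holds N colony-forming units, crushing releases a fraction f, and a fraction s of those survive. The plate receives 1% of the suspension, so the expected count is m = N × f × s/100. With random sampling, the chance of a blank plate is exp(−m).

When m is 100, halving release leaves the verdict unchanged. When m is 2, halving release raises the chance of a blank from 14% to 37%. Antibiotics make small counts plausible, so the protocol should maximize f × s.

Brief hand grinding leaves coarse pieces, which probably keep f low. A short burst of bead beating appears to raise f more than it lowers s. Beat each weighed fragment once in a reinforced tube with metal beads and 1 mL of sterile buffer, starting at 15 seconds and about 8,000 rpm. Identify even sparse growth, and run processing blanks.

Support for this is limited and comes from kidney stones, so check it by processing equal-mass portions both ways.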